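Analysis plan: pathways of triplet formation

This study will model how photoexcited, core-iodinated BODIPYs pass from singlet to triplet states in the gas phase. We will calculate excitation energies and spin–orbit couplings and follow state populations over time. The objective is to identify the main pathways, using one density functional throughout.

The conventional choice is the functional that best fits the bright singlets, but that criterion passes B3LYP, which sets the iodine (n,π*) states of these dyes over 1 eV too low. Those charge-transfer states, together with the C–I σ* states, provide the strong spin–orbit coupling. Their placement will therefore be central to our selection.

Structures will be optimized using dispersion-corrected B3LYP/dhf-TZVP with an iodine pseudopotential. Ten excited singlets and ten triplets will be obtained from each candidate functional and from ADC(2), the reference. After matching by orbital character, we will tabulate energy and coupling differences separately for the (π,π*), (n,π*) and σ* classes.

We expect M06-2X and Tamm–Dancoff BHLYP to remove most of the (n,π*) error, and we will tolerate the latter's less accurate S1. Claims of improved accuracy will be confined to energies, since a gain in rates is not established.

To keep the iodine states in the dynamics, surface hopping will begin with Tamm–Dancoff BHLYP-D3 over S0–S6 and T1–T10.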